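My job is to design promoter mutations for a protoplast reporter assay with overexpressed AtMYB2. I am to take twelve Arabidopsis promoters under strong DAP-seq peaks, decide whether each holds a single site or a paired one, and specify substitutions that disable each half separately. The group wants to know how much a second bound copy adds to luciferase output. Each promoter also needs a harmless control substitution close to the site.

The natural first move is to mark consensus matches and call anything without a second match a single site. That would spoil these constructs. When two AtMYB2 copies face outward with 0–1 bp between them, one half can prefer entirely different bases, and that half contributes to reporter activity in this kind of assay. I could file a dimer as a monomer, then put my harmless control straight through its second half. Such sites occupy roughly a tenth of top peaks, so I can't dismiss them as rare.

The annotation has to come before the primers. Consensus pairs will do for everted sites with 7–10 bp gaps. For tight ones I need full-length matrices from high-throughput SELEX, learned with neither half tied to the monomer. I'll scan real and shuffled peaks at p = 0.00001 to get enrichment, then change the altered half's informative bases in the matrix, expecting hits to fall severalfold. Gel shifts across protein concentrations, with intact, mutated-half and single-site probes, will confirm pairing at my chosen sites.

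I'll aim the disabling substitutions at each half's most informative positions and keep every control outside the full dimer match.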